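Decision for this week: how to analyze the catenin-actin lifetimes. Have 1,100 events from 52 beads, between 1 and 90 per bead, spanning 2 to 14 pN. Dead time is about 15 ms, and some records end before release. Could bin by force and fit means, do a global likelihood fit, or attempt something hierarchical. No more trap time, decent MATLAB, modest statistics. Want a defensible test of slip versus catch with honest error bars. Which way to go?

Use a global, unbinned likelihood fit and bootstrap by bead. Compare a Bell slip model with a two-pathway catch-slip model, fitting log rates with fmincon from several starts. Completed events contribute the probability density and unfinished ones the survival probability, each divided by survival at 15 ms. Exclude beads that bound once and never again, and report how many, since those events may be adsorbed protein pulling off the bead.

Resample the remaining beads with replacement 1,000 times for 95% intervals, since events within a bead are correlated. Claim catch only if the interval for the lifetime's low-force slope is above zero and the rise survives dropping each of the busiest beads.

Check fits against Kaplan-Meier curves in about five force bins. If these show two lifetimes, as catenin often does, give both models two states. Skip binned means, which censoring biases, and go hierarchical only if beads differ greatly at matched force.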